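To gauge how tightly a growing protein packs inside the ribosome, researchers test whether a bulky label can reach it. Yet labelling of exposed sites levels off differently for each construct, possibly because outside structure shields them. Raw values can therefore rank constructs backwards, and each must be read against its own plateau. In general, readings with different baselines cannot be ranked directly.

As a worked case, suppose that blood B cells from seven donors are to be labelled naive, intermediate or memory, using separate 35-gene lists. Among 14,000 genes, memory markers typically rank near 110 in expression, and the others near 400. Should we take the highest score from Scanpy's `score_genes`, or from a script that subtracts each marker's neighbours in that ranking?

Either way we rank readings from unlike sources, so any baseline difference will pass for biology. The lists correspond to the constructs, although their baselines differ by an offset, which calls for better subtraction instead of division by a plateau. In `score_genes`, the widest control bin holds the top 560 genes, overscoring roughly its upper third and underscoring the rest. Even with separate lists, naive and intermediate cells may thus be called memory.

Prefer the second method, Adjusted Neighborhood Scoring, by default. Compute mean log-normalized expression over all seven donors together, and discard markers among the 50 highest genes. With a signature's own genes removed from the ranking, find the 100-gene window whose average best matches each marker. In every cell, subtract these controls, average across markers, and assign the top-scoring state.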